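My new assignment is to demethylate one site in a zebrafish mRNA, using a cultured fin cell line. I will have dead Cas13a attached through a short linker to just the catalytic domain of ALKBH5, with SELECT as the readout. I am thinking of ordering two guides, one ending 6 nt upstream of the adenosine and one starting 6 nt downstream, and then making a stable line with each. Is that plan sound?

SELECT product rises, relative to transcript abundance, when the site loses m6A, so my signal depends on the tethered domain acting there. In human embryonic stem cells, this editor can demethylate with covering guides where flanking guides fail, despite ALKBH5's preference for single-stranded RNA. Fish cells may differ, but both my guides run that risk. I'll add two spacers covering the adenosine, starting with one complementary to −14 through +13, with the site at 0. I'll compare all four in pooled cells and make lines with the best.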